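When is a quenched reaction really finished? SpyCatcher and SpyTag, two protein partners that link permanently, are boiled in detergent before their coupling is measured on a gel. During storage, leftover partners can apparently still link, possibly because SpyCatcher regains its shape, and the coupling reads high. A drastic stopping step can thus leave a mixture capable of further change.

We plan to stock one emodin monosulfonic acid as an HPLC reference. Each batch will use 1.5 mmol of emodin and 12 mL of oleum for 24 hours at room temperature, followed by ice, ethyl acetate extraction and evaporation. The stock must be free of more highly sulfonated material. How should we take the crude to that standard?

Our procedure also relies on a quench that leaves potential reactants together, so the proportions can shift with time. Ice takes the place of boiling, and the monosulfonic acid is the species that accumulates, although presumably through hydrolysis instead of coupling. Purifying at once would sacrifice its precursors. The delay that spoils the protein measurement is therefore useful to us.

For emodin specifically, about three hours in acetonitrile/hexane clears both tri- and disulfonated products without heating, leaving essentially one monosulfonic acid.

1. Obtain a proton spectrum of the fresh crude.
2. Without neutralising, stir the whole batch in acetonitrile/hexane at room temperature.
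3. At one and three hours, examine both layers and any solid against an internal standard. Reappearing emodin means excessive desulfonation.
4. As soon as polysulfonated signals are undetectable, chromatograph on silica with 10:1 ethyl acetate/ethanol.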